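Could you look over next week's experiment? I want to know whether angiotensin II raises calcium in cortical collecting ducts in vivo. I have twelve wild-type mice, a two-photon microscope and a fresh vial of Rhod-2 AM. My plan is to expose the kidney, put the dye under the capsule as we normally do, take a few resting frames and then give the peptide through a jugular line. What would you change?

Injecting under the capsule is the familiar route, but it lights up proximal tubules while leaving collecting ducts nearly empty. Their flat traces would suggest that angiotensin does nothing. Blocking dye export with sulfinpyrazone does not help, so poor access is the likely, though unproven, cause.

Use micropuncture instead. Dilute a DMSO stock of Rhod-2 AM in saline, trying 100–200 µM first. Find distal segments by their late filling after an intravenous bolus of filterable green tracer. With a glass tip a few micrometres wide, infuse slowly into or beside several of them, then wait about half an hour. Accept only branching, cobblestone ducts with continuing flow and cytoplasm clearly brighter than in uninjected tissue.

You also need much more than a few resting frames. Untreated cells can flash to about three times their resting brightness, and a flash just after injection would look convincing. For a three-minute response window, collect three minutes of baseline at about 1 Hz. Compare each mouse's change in mean F/F₀ and peak rate against vehicle animals, and finish with local ATP before declaring any cell unresponsive.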